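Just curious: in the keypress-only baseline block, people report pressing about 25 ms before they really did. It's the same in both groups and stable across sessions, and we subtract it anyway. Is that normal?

Yes, that's normal. When people judge the time of their own keypress against a clock, they commonly place it a few tens of milliseconds early, and 25 ms is well within the usual range. The size, and sometimes the sign, varies between people and setups.

Part of it is probably that the sense of acting draws on the motor command and the start of the finger movement, while the computer only logs the press once the key has traveled far enough to register. Keyboard and display delays contribute too, as does the difficulty of matching a felt event to a moving visual marker. That mix is why the absolute number doesn't mean much on its own.

A constant offset like this is exactly what the baseline block is there to remove. Yours is stable and the same in both groups, so carry on subtracting each person's own baseline as you have been.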